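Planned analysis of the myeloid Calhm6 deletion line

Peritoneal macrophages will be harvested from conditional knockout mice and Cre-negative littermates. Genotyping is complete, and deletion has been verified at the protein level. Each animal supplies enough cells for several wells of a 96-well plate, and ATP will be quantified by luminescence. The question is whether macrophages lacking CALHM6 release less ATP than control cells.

The primary measurement will be ATP accumulated over three hours of stimulation. We will not use a short EDTA pulse. Although that opens CALHM1, it produces no detectable CALHM6-dependent release even at high expression, most likely because the protein awaits recruitment from inside the cell. The genotypes could then look identical despite a real difference in function.

Each well will hold about 50,000 resting macrophages in DMEM with its usual calcium. At time zero, all wells will get 1 mM ARL 67156 to limit ATP hydrolysis, and half will also get 50 µg/ml poly(I:C) plus 100 ng/ml LPS. That medium will remain in place at 37°C until sampling, and luciferase standards will be made in matching medium.

For each mouse, we will subtract unstimulated from stimulated ATP. The control mean minus the knockout mean will estimate CALHM6-dependent release. We expect a nanomolar effect, which slight lysis could imitate, so LDH will be reported alongside it. As the protocol has not been optimised, spare wells will test other collection times and recovery of an ATP spike.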